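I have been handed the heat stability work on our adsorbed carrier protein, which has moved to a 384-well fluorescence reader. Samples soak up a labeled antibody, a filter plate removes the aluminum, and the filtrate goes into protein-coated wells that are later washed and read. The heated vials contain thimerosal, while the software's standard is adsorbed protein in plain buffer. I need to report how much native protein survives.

Dissolved thimerosal passes through filters, so it will reach my coated wells. It can lower maximum binding signal and alter the slope, which the plain standard could misread as extra protein. I'll therefore run unheated vials of the identical formulation, thimerosal included, at identical dilutions. Their four-parameter logistic fit will supply the plateaus and slope for my heated samples. Provided those fit, survival is 100 × unheated EC50/heated EC50, using the curve midpoints. I have no evidence for this fluorescence format, so I'll also compare unheated curves with and without thimerosal.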